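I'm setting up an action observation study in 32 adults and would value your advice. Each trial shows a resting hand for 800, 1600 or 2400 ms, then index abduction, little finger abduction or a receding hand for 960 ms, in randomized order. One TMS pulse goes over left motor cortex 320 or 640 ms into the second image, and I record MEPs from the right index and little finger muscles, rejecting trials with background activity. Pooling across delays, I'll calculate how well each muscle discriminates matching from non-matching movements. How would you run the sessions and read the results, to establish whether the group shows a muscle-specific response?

Watching a finger move selectively raises excitability in the corresponding muscle within a few hundred milliseconds. Might it change between your pulses? Somewhat, but both fall while the action is displayed, and reversal is unlikely. With delays balanced across movements, pooling just averages the effect, so I'd pool.

I'd use one hotspot serving both muscles, aim for MEPs near 1 mV, space pulses at least five seconds apart, and run short blocks with attention checks. For each person and muscle, calculate d-prime for matching versus non-matching movements, then test the group means against zero. Positive values in both muscles, each favouring its own finger's movement, establish a muscle-specific response.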